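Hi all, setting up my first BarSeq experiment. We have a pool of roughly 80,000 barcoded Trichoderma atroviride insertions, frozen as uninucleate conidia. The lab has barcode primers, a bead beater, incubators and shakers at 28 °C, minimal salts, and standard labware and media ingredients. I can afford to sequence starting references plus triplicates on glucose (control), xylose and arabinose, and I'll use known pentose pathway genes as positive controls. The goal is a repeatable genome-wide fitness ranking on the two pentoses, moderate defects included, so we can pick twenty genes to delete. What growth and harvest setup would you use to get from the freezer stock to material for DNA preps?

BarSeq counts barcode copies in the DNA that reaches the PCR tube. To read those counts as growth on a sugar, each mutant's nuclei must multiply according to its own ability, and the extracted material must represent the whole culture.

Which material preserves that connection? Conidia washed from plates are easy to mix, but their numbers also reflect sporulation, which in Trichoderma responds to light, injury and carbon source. Submerged mycelium avoids that complication, but does its mass reliably reflect genotype? Germlings tangle and fuse, and their descendants never disperse, so a barcode's success could depend heavily on where it happened to lodge. Severe pentose mutants might still drop out while moderate defects vanished into noise. Neither material is ideal, and first principles cannot rank them.

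What tips the choice is empirical. With this fungus, replicate liquid cultures can show almost no agreement in gene fitness, whereas growing on agar and collecting new conidia can give useful agreement. Support for this is narrow and the mechanism uncertain, so plot your own replicates against one another across all genes before selecting deletions.

Use plates and harvest spores. Revive the pool on supplemented rich agar, and take both references and inocula from the resulting conidia. For each of three replicates per sugar, spread roughly eight million, averaging 100 per insertion, on minimal agar with 1% sugar at 28 °C. Mature conidia are found to take about 84 hours. Collect and mix them within each replicate for extraction, and use the identically handled glucose plates to filter out general sporulation defects.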